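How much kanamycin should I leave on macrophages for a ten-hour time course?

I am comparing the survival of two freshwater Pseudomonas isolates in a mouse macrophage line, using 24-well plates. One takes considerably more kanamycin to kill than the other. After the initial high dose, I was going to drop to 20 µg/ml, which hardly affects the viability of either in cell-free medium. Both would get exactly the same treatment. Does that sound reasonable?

Dropping to a maintenance dose is customary, but macrophages keep pinocytosing the drug, and over hours it can reduce the intracellular population you are counting. Your more sensitive isolate stands to lose more, so equal treatment can still yield a false difference. Weak killing in cell-free medium does not rule this out, and no safe dose has been established. Start with none.

1. Infect for an hour at roughly one bacterium per cell, then wash three times.
2. Treat for two hours with the lowest dose that completely kills both isolates in your medium. Fairly resistant organisms may need 500 µg/ml.
3. Rinse three times with 1 ml of warm drug-free medium, and plate baseline lysates.
4. Add 500 µl of complete medium without kanamycin, penicillin or streptomycin.
5. Plate supernatant now, at intervals and just before harvest.
6. At ten hours, inspect, wash, lyse and plate. Report final count over baseline count.

Pilot this first, because bacteria doubling every half hour can multiply about 16,000-fold in seven hours. Supernatant totals should stay well below lysate totals. Otherwise, tighten the kill and washes, refresh the medium or harvest sooner.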